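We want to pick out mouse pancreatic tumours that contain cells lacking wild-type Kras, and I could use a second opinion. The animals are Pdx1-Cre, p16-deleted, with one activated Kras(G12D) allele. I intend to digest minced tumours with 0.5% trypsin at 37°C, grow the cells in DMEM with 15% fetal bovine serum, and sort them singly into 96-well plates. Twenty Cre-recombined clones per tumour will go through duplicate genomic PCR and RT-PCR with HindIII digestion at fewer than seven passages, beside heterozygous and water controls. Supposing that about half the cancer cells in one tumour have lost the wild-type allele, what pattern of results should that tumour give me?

Single-cell cloning turns a mixture that would look heterozygous in bulk into separate genotypes. With the usual primers flanking the residual loxP site, the recombined mutant allele gives a slightly larger genomic product than wild type. In the RT-PCR assay, HindIII cuts the product from the engineered G12D allele and leaves the wild-type product intact. Stromal cells could supply a misleading wild-type band, but single-cell sorting and the requirement for Cre recombination exclude them.

Culture could shift the proportions, since cells lacking wild-type Kras may grow or clone better. A twofold overall advantage would turn half into about two thirds, whereas making heterozygous clones likely to vanish from a set of twenty would take well over a tenfold advantage. That is unlikely over a short culture when both populations already carry activated Kras and lack p16. Allele loss arising within a clone during so few passages would rarely erase its wild-type band.

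Incomplete digestion could also mimic retained wild-type transcript, but a faint uncut band would be exposed by the genomic result from the same clone.

The tumour should therefore give a mixture, with roughly ten of twenty clones lacking wild-type Kras, and about six to fourteen expected from sampling alone. Those clones should show only the recombined genomic band and essentially fully cut cDNA. The others should match the heterozygous control, with both genomic bands and both cut and uncut cDNA, while the water controls stay blank. The tumour would be correctly scored as positive, with the clone fraction only approximating its original composition.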